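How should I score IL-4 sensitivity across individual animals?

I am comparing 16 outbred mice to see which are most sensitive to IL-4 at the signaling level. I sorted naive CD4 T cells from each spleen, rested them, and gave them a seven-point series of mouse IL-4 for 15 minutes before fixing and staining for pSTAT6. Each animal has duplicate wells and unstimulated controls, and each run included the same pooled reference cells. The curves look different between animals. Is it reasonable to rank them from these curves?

Best answer: It is, and the standard phospho-flow analysis applies.

The time to distrust such a ranking is when early pSTAT6 stands in for the later function of human donors' B cells, particularly with IL-13. A short-tailed IL-13Rα1 isoform varies among people and leaves phosphorylation working while holding back responses such as CD23 induction. You have naive mouse T cells, which receive IL-4 through the common gamma chain receptor. That human isoform plays no part, and signaling is the very thing you want to compare.

Start by applying the same singlet and CD4 gates to all files. Set aside wells with obvious cell damage or too few events, using one rule throughout. Look at the histograms as well, since a median can hide a split between responding and nonresponding cells.

Next, export the median pSTAT6 fluorescence and subtract each animal's own unstimulated value. Fit those differences against log dose with a sigmoid of the form response = maximum × dose^h / (EC50^h + dose^h), where h is the slope. Accept an EC50 only when your doses bracket it and the curve approaches its ceiling.

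Then divide each animal's EC50 by the EC50 of the pooled cells from that run, which adjusts for shifts such as differences in cytokine dilution. Sort these ratios from smallest to largest. The smallest belongs to the most sensitive mouse.

Report the fitted maximum alongside, also relative to the pool, because responding at a low dose and reaching a high signal are separate properties.

Finally, inspect the duplicates and the uncertainty of each fit, and avoid claiming an order for animals that are nearly tied. Plot the ratios by run to make sure that processing day does not explain them. You can then report the result as a ranking of IL-4 signaling sensitivity.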